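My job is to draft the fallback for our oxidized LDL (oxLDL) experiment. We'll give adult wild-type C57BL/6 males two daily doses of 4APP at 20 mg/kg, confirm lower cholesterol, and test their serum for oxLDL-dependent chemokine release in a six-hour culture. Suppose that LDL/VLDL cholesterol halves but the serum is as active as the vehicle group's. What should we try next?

More drug is the obvious suggestion, but we'd still be restricting the supply of a material while leaving its conversion to the active form uncontrolled. A smaller stock, more heavily converted, can be just as potent.

4APP restricts the liver's lipoprotein output, and oxidation carries on. In wild types on this schedule, oxidation per unit of LDL can roughly double, enough to cancel our halving. I don't know why, and the evidence covers only short dosing, so I can't assume a longer course would help. Unchanged activity could simply mean unchanged oxLDL, and dropping the hypothesis would be premature.

First I'll stop treating cholesterol as proof of depletion. We'll bank plasma with EDTA and antioxidants and compare equal volumes using E06, the antibody against oxidized phospholipids. Signal per mL will decide, since dividing by apolipoprotein B only tells me about each particle.

If that total hasn't fallen, we'll go after oxidation with mice lacking the oxidase Nox2, in which 4APP can lower oxLDL-dependent serum activity. Because the knockout has its own effects, I'll specify four groups, drug and vehicle in each genotype, with oxLDL per mL measured in all of them.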